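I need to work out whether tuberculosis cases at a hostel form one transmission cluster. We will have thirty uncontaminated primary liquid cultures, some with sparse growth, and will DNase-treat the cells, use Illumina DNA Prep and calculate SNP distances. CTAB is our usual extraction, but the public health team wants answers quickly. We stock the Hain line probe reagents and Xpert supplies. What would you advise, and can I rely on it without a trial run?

SNP distances need good depth across every genome, so settle the extraction first. Use GenoLyse from your line probe stock, with the 95°C incubation extended to 10 minutes. Follow it with ethanol precipitation, an equal volume of AMPure XP beads, and 10 PCR cycles in library preparation. Expect roughly four-fifths of reads to map, as with CTAB, without the overnight steps.

Two points need no trial. Avoid Xpert buffer, because its extracts fail library preparation even at high yield. Also, don't select extracts by yield or absorbance, which are unreliable guides.

The switch itself does need a trial. The evidence is thin, and performance on individual low-yield cultures, which your sparse ones may be, isn't established. Split a few cultures, including a sparse one, between GenoLyse and CTAB. Test for the 615 bp pncA product, and troubleshoot or change method if it is absent. Otherwise sequence, as amplification alone proves too little. If mapping and depth per read hold up, process the hostel set with GenoLyse. If they don't, use CTAB.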